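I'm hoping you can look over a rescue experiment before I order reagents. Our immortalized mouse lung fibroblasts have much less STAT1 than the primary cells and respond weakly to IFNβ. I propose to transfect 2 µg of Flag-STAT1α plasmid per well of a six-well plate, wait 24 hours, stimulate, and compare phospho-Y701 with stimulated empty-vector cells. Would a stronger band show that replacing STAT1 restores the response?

Not by itself. STAT1 expressed from a plasmid can acquire Y701 phosphorylation with no interferon added, even when the receptor subunit IFNAR1 is deleted. You could get a stronger band while the pathway remains defective.

Support for this is narrow, amounting to unquantified blots in one embryonic fibroblast setting. In U3A and Huh-7 replicon cells, STAT1-GFP follows signaling as it should. What separates these outcomes has yet to be worked out, so I can't predict yours from the cells, tag or DNA dose. Proceed in this order.

1. Measure the native response. Give untransfected primary and immortalized cells medium or IFNβ for one hour, then blot phospho-Y701 and total STAT1. Low abundance alone reduces the phospho signal, so read the two together.

2. Validate the construct in the primary cells, whose pathway works. Prepare untransfected, empty-vector and STAT1 wells, each with and without IFNβ, and probe for both targets. The unstimulated STAT1 well is the most important addition to your design. It should be faint, with a clear increase on stimulation.

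3. Put IFNAR1-knockout fibroblasts through the same panel. An unstimulated band with STAT1 and none with empty vector cannot be blamed on secreted interferon acting through that receptor. This identifies the background without eliminating it.

4. If step 2 gives a strong baseline and little increase, aim for the STAT1 level of primary cells. Dilute the plasmid with empty vector, or use weak stable or inducible expression. It remains to be shown that this clears the background, so redo steps 2 and 3.

5. Once the construct passes, express it at a similar level in the immortalized line, again including unstimulated wells.

Claim rescue only if a validated construct restores the rise caused by IFNβ. If no condition passes, report the endogenous results and leave rescue unclaimed.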